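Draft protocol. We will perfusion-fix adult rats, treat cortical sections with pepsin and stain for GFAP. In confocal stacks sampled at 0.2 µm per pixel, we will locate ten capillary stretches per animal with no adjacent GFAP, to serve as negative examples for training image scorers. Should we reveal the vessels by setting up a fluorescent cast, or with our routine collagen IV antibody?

Comments. Resolution is the obvious concern, but that sampling puts plenty of pixels across a capillary.

A subtler one is that the antibody seeks a target lying beneath other material. Where a covering keeps a probe out, covered objects disappear from view. This may be why heavily GFAP-wrapped rat vessels often lack collagen IV staining even after pepsin, so that coverage reads low and needs a validated independent vessel label.

For that loss to matter, though, the wrapped segments must belong in the sample. You want only stretches without GFAP, so you would reject those segments even if they stained perfectly. A cast would add work without changing the outcome.

1. Stain with your routine collagen IV antibody.
2. Select capillary stretches with no adjacent GFAP.
3. Save ten per animal for the scorers.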